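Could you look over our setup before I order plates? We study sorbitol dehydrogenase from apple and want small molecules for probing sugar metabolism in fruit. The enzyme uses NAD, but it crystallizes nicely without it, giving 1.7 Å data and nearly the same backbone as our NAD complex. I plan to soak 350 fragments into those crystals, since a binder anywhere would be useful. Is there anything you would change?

Co-crystallize with saturating NAD, since you do not specifically need its pocket. Without it, nearby loops can vary between crystals and flood PanDDA, the hit-finding analysis, with false events, even with your resolution and matching backbone. Start with 5 mM in the protein, aiming for L/(L + Kd) above 0.95, where L is free NAD in the drop. Leave out sorbitol and inhibitors. The benefit is not widely tested, so confirm that NAD survives a mock soak and that about 40 solvent-only crystals show no recurring loop events before committing your library.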